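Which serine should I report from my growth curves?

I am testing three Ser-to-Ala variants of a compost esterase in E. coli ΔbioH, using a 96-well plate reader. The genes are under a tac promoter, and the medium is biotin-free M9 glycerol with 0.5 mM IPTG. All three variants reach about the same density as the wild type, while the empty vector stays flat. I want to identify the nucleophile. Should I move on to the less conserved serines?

Best answer: First rerun those three without IPTG. Cells need so little biotin that even an esterase missing its nucleophile may supply enough when overproduced. Score the uninduced curves, provided the wild type grows well and the empty vector stays flat. If the wild type needs IPTG, use the minimum that works. If all variants still grow, try a lower-copy vector and recheck the wild type.

Growth only with induction is consistent with losing the nucleophile. Evidence for such rescue is limited, and instability looks similar, so check purified protein at several concentrations.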